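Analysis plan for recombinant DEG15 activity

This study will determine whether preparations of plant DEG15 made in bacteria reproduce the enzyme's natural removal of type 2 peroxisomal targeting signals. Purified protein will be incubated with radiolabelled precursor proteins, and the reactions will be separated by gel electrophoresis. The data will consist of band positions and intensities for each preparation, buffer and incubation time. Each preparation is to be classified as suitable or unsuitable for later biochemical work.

The primary endpoint is processing of both thiolase and glyoxysomal citrate synthase precursors. Each must yield a discrete product that matches its mature marker and is absent from buffer-only and inactive-enzyme lanes.

Glyoxysomal malate dehydrogenase cleavage will be recorded solely as evidence of proteolysis, because nonspecific DEG15 activity and unrelated proteases also generate its mature form. Preparations that process only this substrate will be classified as unsuitable.

Fresh enzyme will be scored after three hours and overnight at 30°C, with either 2 mM calcium plus calmodulin or 2.5 mM EDTA/EGTA. Weaker processing under chelation will count as supporting evidence. General protease activity will be assessed on 0.13% β-casein at 30°C after 0, 4 and 24 hours.

Because the assay is not yet validated, plant-derived dimer will be used, where available, to verify substrate cleavability and set thresholds.

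It is possible that no preparation will qualify, even with calcium and calmodulin. The endpoint will then remain unchanged, and functional comparisons will move to complemented deg15 knockout plants, assessed by immunoblotting.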